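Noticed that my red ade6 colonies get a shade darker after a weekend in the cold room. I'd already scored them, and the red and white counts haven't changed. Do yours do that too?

I don't have plates of my own, but yes, that's normal. The red pigment comes from an adenine pathway intermediate that accumulates and oxidises, and the colour keeps deepening after growth slows. People often give plates a day or two at 4°C on purpose, to make pinks and sectors easier to see.

Since your counts haven't changed, your scores stand. If you ever compare shades or take photographs, just give all the plates the same time in the cold.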